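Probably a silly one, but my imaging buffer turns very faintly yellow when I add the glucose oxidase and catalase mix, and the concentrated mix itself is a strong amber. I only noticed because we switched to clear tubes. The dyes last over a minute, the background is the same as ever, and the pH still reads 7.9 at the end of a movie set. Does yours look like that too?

Yes, that's how it should look. Glucose oxidase carries a yellow flavin cofactor, FAD, and catalase contains heme, which adds a brownish tone. Together they make the concentrated mix amber, and the usual hundredfold dilution leaves a faint yellow tint that is easy to miss until you use clear tubes.

Your other observations show that the system is working well. Dyes lasting over a minute mean that oxygen is being removed, the unchanged background means that the color isn't interfering with imaging, and a final pH of 7.9 means that the buffer is coping with the gluconic acid the reaction produces. You may also see the yellow fade in a closed tube containing glucose and return with air. That is normal too, because the flavin is nearly colorless when reduced.

There is nothing to change, and the usual habits will keep it that way:

1. Add the enzymes just before imaging and keep the tube capped, since continued exposure to air makes more acid.
2. Keep the concentrated mix at 4 °C or on ice, and mix it gently, because foaming denatures the enzymes.
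3. Spin the mix for a minute and pipette from the top, as undissolved catalase can show up as bright specks.

Make a fresh batch if the dyes start bleaching sooner or a previously clear stock turns cloudy. Otherwise, carry on with the one you have.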